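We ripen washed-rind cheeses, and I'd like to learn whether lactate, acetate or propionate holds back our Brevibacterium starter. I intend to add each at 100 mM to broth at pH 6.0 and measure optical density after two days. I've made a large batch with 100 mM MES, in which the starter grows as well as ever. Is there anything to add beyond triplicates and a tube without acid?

Yes, vary the MES as well. A buffer can pass your growth check and still sharply increase an acid's inhibition, or flip its effect from beneficial to harmful. Replicating a single concentration will never expose that. The evidence is sparse and concerns phosphate, so you will have to establish how MES behaves.

Prepare each acid and the no-acid control with 0, 10, 50 and 100 mM MES. Inoculate from three separate cultures and keep uninoculated blanks. Set pH with all ingredients present, then measure it before inoculation and at the end.

Subtract the blanks and express each density as a fraction of the no-acid control containing the same MES. If that fraction changes along the series, test the acid-by-buffer term in a model of density. Replacing MES with sodium chloride at equal ionic strength helps show whether salt alone does the same. About 50 mM matches your full-strength buffer.

Work at the lowest MES level that keeps pH within roughly 0.3 units, confirming that nearby levels tell the same story. Read earlier if pH climbs. Where levels disagree, present them separately with final pH, since drift also changes growth.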